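A plant biologist would naturally assume that roots experience the dose pipetted onto them. Yet Medicago roots cut the chitin fragment CO8 into weaker pieces within minutes, and so seem less sensitive than they are. An inhibitor, given before and during exposure, slows the loss.

Likewise, some proteins condense into droplets once their solubility tag is removed. Arginine can dissolve these, possibly by competing for contacts between molecules, but the droplets grow more resistant with age, so it should be added early.

In both cases, material changes during an incubation into something that responds differently.

**Exercise**

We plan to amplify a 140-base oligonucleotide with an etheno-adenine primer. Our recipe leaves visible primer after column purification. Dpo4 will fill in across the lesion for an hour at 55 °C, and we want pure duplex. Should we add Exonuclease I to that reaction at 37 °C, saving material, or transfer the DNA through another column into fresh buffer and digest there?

**Solution**

The first route leaves a working enzyme with its substrates, free to convert them. Dpo4 corresponds to the root enzymes and the primers to CO8. Like aged droplets, the products resist the intended treatment, so vanishing primer would overstate purity.

Take the second route. At 37 °C, primers can pair through matches too short to hold at 55 °C, and Dpo4 extends them into dimers. Exonuclease I attacks only single strands and may lose this race. Here we can remove the enzyme instead of inhibiting it: column-purify immediately after bypass, which also removes dNTPs. Add ThermoPol buffer to 1X, then 0.5 µl of Thermolabile Exonuclease I per 100 µl, and digest for 4 minutes at 37 °C. Reserve direct addition for PCRs with undetectable primers.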